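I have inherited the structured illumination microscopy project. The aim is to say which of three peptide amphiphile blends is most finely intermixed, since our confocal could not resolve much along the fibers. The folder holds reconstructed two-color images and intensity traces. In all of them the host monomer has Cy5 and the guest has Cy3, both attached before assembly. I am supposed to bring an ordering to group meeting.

Sharper optics give me a better view of the tagged fibers, but any influence of the tags was built in before imaging. The opposite color scheme could yield different correlation means and differently shaped distributions. I know of no rule for the size or sign of that effect, so I cannot correct it on paper or dilute it with more traces.

I therefore need a Cy3 host and Cy5 guests, imaged and reconstructed with identical settings. I will lay the two sets of per-fiber correlations side by side. Should the order flip, or the scheme matter about as much as the guest, I will use the pictures only to spot self-sorted fibers and large blocks.

The ordering itself needs bare monomers. I will check whether each assembled blend's circular dichroism departs from the mole-fraction-weighted average of its pure components, remembering that additivity says little when those components look alike. Then I will follow deuterium exchange for host and guest individually, provided their masses differ. Converging curves suggest mixing, whereas both merely slowing does not establish it. I will claim only what both techniques support.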